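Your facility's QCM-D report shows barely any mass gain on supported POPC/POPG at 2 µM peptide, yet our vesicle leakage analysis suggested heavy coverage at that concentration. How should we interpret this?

The results may agree, because coverage sufficient for leakage weighs very little. One 2.5 kDa peptide per 100 lipids adds about 12 ng/cm², under 1 Hz, so first convert your estimate into an expected shift. If a gap remains, consider these causes:

- The leakage analysis may count all added peptide as bound. Even a good linear fit of half-leakage dose against lipid gives only apparent coverage and may overstate binding, possibly because leakage also depends on later steps.
- Lipid or water loss may mask binding. Look for a transient frequency dip, dissipation changes, or net loss after rinsing.
- Tubing may deplete the peptide, or silica may reduce exposed POPG. Try longer injections from 2 to 20 µM, then tethered vesicles.

A direct binding measurement on your vesicles, by pelleting or by resolving tryptophan spectra into free and bound bands if available, is the best tiebreaker. Use 2 µM peptide and your leakage lipid concentration, since the partition coefficient can vary with both.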